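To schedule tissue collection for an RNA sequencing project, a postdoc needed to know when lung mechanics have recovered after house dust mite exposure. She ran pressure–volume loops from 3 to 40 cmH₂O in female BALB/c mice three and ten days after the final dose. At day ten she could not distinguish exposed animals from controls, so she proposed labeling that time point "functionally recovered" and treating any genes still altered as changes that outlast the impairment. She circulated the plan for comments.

The label is unsupported, and the gene interpretation depends on it. Her loops show a deficit of just 6% or so even soon after exposure, when full-range compliance from degassed lungs is around 35% below control. Oscillometry sees less still. Expect about half of the full-range deficit to remain on day ten, so her "recovered" tissue may come from impaired lungs.

She should date recovery in a companion cohort, using a terminal measurement. With the animal deeply anesthetized, five minutes on pure oxygen and five with the cannula closed will absorb the lung gas. A slow inflation to 40 cmH₂O and deflation to −10 then yield compliance as the deflation slope, ΔV/ΔP, always taken at about 3–7 cmH₂O.

An early group will confirm that the deficit was present. Day ten needs roughly a dozen mice per group, and later days probably need more, each with matched controls. She should call a time point recovered only when the confidence interval for this slope excludes a deficit large enough to matter.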